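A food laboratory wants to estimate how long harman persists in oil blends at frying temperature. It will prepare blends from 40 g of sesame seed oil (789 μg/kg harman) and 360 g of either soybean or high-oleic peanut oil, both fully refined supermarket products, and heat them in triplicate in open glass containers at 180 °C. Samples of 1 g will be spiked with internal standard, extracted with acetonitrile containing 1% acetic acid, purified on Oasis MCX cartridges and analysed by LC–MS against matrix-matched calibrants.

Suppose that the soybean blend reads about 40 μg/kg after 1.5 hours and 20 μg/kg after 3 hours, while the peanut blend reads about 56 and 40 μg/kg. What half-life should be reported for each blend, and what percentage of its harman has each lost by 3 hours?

The starting concentration comes from a tenfold dilution of the sesame oil, giving 78.9 μg/kg, provided that the diluent oils contribute little. Because they make up 90% of each blend, even 10 μg/kg in them would add 9 μg/kg. However, full refining removes harman effectively, unlike the processing of roasted, fragrant oils. The readings also support the assumption, since extrapolating each pair back by first-order decay gives about 80 μg/kg for soybean and 78 μg/kg for peanut.

Heated samples also differ from fresh calibrant oil in their oxidation products, and soybean oil oxidises faster. Any resulting loss of recovery or ion suppression would not cancel through matrix matching alone. Nevertheless, cation-exchange cleanup removes most lipid material, and the internal standard, added before extraction, should track most remaining variation. Explaining the gap between blends would require an uncorrected twofold bias, which is implausible.

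The soybean blend falls from 79 to 40 to 20 μg/kg, so its half-life is about 1.5 hours and its loss by 3 hours is about 75%. The peanut blend falls from 79 to 56 to 40 μg/kg, giving about 3 hours and 49%. These are apparent first-order half-lives for disappearance in open containers at 180 °C.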